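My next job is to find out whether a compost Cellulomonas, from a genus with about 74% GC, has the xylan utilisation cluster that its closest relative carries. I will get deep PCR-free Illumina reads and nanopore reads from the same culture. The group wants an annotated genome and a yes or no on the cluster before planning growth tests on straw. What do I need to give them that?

Ordinarily I would give both read sets to Unicycler and search the output, but that could produce a false no. Unicycler builds a short-read graph and uses long reads mainly to find paths through it. Above about 70% GC, such hybrids can omit whole clusters and over a tenth of the genome, even with excellent libraries. That is established for biosynthetic clusters in Pseudonocardia with older nanopore reads. Labs have had differing results, so I need to test this Cellulomonas myself.

The essential extra is an assembly from long reads alone. I will request about 70× coverage, drop reads under 500 bases or below mean quality 9, and run Canu. With older chemistry I will polish in Pilon using the Illumina reads. With R10.4 at about 40× or more, that adds little. Pilon cannot fix stretches without uniquely mapped short reads, so I won't take a frameshift there as proof of a broken xylanase.

I will annotate both assemblies, since the long-read one can also miss a cluster call or small plasmid. Then I will align them as nucleotides, because base errors can hide protein matches, and discount duplicated ends and contaminants. If the hybrid lacks regions that long reads cover continuously, I will deliver the Canu assembly plus any read-supported sequence unique to the hybrid. Otherwise I will deliver the hybrid.

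An intact cluster in either assembly means yes. If neither has it, I will map the raw long reads to the relative. Coverage throughout the cluster indicates presence. No cluster-specific coverage between well-covered flanks, ideally joined by reads, supports absence.

I will write "absent" only if both assemblies and the raw reads agree. Anything unresolved goes to the group as "not detected in this assembly", with the assembler named.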